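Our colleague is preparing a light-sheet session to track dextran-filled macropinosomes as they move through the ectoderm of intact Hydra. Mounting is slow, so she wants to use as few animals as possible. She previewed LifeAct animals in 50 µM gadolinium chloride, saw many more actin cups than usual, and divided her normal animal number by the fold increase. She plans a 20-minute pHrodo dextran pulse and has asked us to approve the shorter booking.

Restore the full booking, with as many treated animals as she would need untreated. The number is her target track count divided by the trackable vesicles per control animal, for the same imaged area.

LifeAct shows cups, whose abundance depends on how often they start and how long they last. Her tracks require cups that close around dextran. Stalled or abortive cups can crowd a preview while supplying nothing to track. In intact Hydra, this dose markedly increases cups but gives no detectable increase in filled vesicles after such a pulse. Changing microscopes does not alter that, so cutting animals threefold would leave about a third of her tracks.

The uptake evidence is limited and allows a modest change. She can test it by pulsing treated and control animals in parallel, washing, and counting filled vesicles. She should use at least three independent preparations of about ten animals per condition, with animals nested within preparations in the analysis. Only a gain in that count would justify a shorter booking.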